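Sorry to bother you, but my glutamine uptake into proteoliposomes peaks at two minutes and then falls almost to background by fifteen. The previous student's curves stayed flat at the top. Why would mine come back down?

Most likely your driving force is running down, so the glutamine that went in flows back out. The early peak suggests that the transporter works, and the previous student's vesicles probably just held their gradient longer.

The usual cause is leakiness from residual detergent, old lipids or too much protein. Try fresh lipids, an extra overnight round of Bio-Beads at 4 °C, and about 1:100 protein to lipid by weight. Next, compare your buffers with theirs. If you use potassium and valinomycin, chloride can erode the potential, so use gluconate or sulfate, and match the osmolarity on both sides.

If your transporter uses ATP, depletion is the equivalent problem, and a regenerating system should help. If you preload unlabelled glutamine for counterflow, a rise and fall is expected, and more glutamine inside will delay the fall.

The quickest test is to run your vesicles beside any of the student's frozen ones in the same buffers. If only yours fall, it's the reconstitution, and if both do, it's the assay conditions. Without old stock, load protein-free vesicles, made with the same detergent treatment, with labelled glutamine and see whether they hold it for fifteen minutes, though this won't detect ion leaks.

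Meanwhile, you can still estimate initial rates from the linear first 15 to 30 seconds, provided you compare within one batch.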